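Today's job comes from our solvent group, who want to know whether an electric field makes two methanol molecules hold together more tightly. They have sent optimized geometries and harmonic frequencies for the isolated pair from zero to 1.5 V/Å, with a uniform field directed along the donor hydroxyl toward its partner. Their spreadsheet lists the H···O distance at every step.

Those distances could stay flat while binding grows. I will instead optimize a single methanol at each field, dipole aligned, and report D(F) = 2E_methanol(F) − E_dimer(F). Matching the fields keeps methanol's own stabilization from passing as binding.

I will plot the donor O–H red shift beside D as corroboration. I expect qualitative agreement above roughly 0.5 V/Å, but around that value the stretch can soften without any gain in binding. That threshold comes from other small dimers, so I must locate methanol's from my energies.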